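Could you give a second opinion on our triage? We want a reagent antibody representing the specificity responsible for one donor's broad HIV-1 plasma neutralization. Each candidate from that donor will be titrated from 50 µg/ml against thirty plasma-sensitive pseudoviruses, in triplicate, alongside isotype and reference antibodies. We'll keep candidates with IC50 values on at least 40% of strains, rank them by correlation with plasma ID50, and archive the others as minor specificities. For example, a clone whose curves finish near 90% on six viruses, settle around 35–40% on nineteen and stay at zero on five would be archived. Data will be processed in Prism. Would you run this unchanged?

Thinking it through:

The usual expectation is that an antibody responsible for plasma breadth will reproduce much of that breadth as IC50 values. The example clone reaches 50% on only six of thirty viruses, so it looks minor. Yet it inhibits twenty-five, and on nineteen its curves level off. A weak antibody would generally still be climbing at the top concentration, whereas a plateau suggests saturation of a susceptible fraction of virions.

Could those plateaus be background? Toxicity or nonspecific inhibition should tend to increase with dose and affect the five negative viruses too. Triplicates and the isotype control should also expose noise, so reproducible inhibition of 35 to 40% is probably real.

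Could such a clone then represent the dominant specificity? Genetically identical pseudovirions differ in Env glycosylation, processing and conformation. One monoclonal may neutralize only some of these forms, while its relatives in plasma recognize the same site and cover the rest. The clone would then share the plasma's epitope and strain pattern while failing the IC50 filter. It could still be a minor specificity, but the filter discards it before the correlation can inform that judgment.

The triage should therefore change, because there is a substantial risk of archiving the very reagent sought. Fit the curves in Prism with the maximum inhibition free, and score breadth and plasma correlation using a lower threshold, such as the concentration giving an absolute 20% inhibition, provided this clearly exceeds isotype variation. The example clone then stays in, with about 83% breadth. Before naming any finalist as representative, check that Env mutations that abolish its activity also reduce plasma neutralization.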